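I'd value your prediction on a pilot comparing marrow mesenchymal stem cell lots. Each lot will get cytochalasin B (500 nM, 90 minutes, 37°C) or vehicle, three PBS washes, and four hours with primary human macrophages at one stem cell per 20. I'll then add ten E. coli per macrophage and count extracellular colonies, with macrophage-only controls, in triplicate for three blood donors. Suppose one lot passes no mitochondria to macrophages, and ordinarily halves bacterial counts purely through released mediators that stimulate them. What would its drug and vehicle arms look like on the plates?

The vehicle arm is straightforward: the stem cells release their mediators, the macrophages respond, and colonies fall to about half the macrophage-only count. Cytochalasin B at this dose suppresses nanotube formation, but this lot transfers no mitochondria, so there is nothing to lose by that route.

Could the drug also leave the cells too impaired to secrete? That would raise the counts and make the lot look dependent on transfer. It would need to cut mediator release substantially for much of the four-hour coculture, though. At 500 nM, cytochalasin B disturbs fine actin protrusions while leaving protein synthesis and vesicle export largely intact. It also inhibits glucose transport, but that reverses quickly on washing, and 90 minutes of partial inhibition shouldn't exhaust the cells. They then have four drug-free hours in which to secrete. The macrophages meet only what remains after three washes, which should be far too little to affect phagocytosis.

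Absolute counts will probably differ among your three donors, so compare each arm with that donor's own control. I'd expect the drug and vehicle plates to look alike, within replicate scatter, with both carrying about half as many colonies as the macrophage-only plates. If a control gives 200 colonies, both arms should give roughly 100.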